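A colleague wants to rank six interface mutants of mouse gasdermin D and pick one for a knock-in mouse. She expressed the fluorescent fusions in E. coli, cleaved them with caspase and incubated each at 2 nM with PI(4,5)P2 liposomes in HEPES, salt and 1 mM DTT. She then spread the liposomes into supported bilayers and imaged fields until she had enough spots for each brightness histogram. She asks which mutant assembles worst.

A spot enters these histograms only if its protein stays on the membrane through washing. At 2 nM gasdermin D, 1 mM DTT can markedly suppress that association, as can TCEP or 2-mercaptoethanol. She may therefore be ranking a small surviving fraction. Her worst mutant could also show up as missing spots, which collecting extra fields conceals.

Before choosing, she should repeat the incubations without reductant. Carryover from each protein and caspase stock equals its reductant concentration divided by its dilution factor. No safe dose is known, so buffer exchange is prudent. She should compare dilution-corrected spots per area, with uncleaved protein as background, and only then fit brightness. Her chosen mutant also needs a leakage assay, since binding does not prove function.

The cysteines she meant to protect may already be S-acylated, even from E. coli. She can test this by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and no-hydroxylamine controls.

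Laboratories disagree about the reductant effect, so she should also count wild-type spots with and without DTT.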